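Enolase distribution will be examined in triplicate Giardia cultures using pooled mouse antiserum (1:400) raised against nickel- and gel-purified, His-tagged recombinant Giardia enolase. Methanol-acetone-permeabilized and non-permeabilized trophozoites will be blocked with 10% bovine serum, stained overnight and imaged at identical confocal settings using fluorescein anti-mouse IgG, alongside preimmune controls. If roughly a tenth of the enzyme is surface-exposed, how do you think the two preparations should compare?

Antibodies cannot cross an intact plasma membrane, so non-permeabilized trophozoites display only surface enolase, whereas methanol-acetone exposes the internal pool too.

Could the antiserum be reporting something else? Antibodies to the His tag have little to bind in untagged Giardia, and a response directed only at the tag is unlikely when the immunogen is a whole foreign protein of nearly 50 kDa. Nickel and gel purification leave few contaminants, and these would come from the expression host. To distort the comparison, an abundant Giardia protein would have to share substantial epitopes with enolase, and nothing here suggests that. The preimmune controls cover pre-existing antibodies and nonspecific sticking, so the signal above them can reasonably be read as enolase.

Permeabilized cells should therefore be much brighter, with staining throughout the cytoplasm. Non-permeabilized cells should show a faint peripheral outline, possibly patchy, around a dark interior. Summed over the whole cell and corrected for background, their signal should be roughly a tenth of that in permeabilized cells, although fixation and epitope access will make the ratio approximate.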